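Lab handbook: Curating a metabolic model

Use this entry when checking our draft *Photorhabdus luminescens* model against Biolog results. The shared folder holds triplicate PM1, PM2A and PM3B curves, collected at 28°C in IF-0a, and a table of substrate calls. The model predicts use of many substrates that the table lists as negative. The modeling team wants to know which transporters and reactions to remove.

Pruning now could delete real pathways, because IF-0a reportedly impairs *Photorhabdus* respiration and growth.

1. Compare ammonium-free M9 with IF-0a, matching cells, dye and both supplements below, because evidence for inhibition is limited.
2. Repeat the plates in that M9 with dye, since supplements alone may leave inhibition in place.
3. Give carbon plates 0.05% w/v Casamino Acids, as tested strains cannot use inorganic nitrogen.
4. Supplement nitrogen plates only with 20 mM D-mannose, which provides carbon without nitrogen.
5. Curate from the new calls, because the old negatives may be false.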